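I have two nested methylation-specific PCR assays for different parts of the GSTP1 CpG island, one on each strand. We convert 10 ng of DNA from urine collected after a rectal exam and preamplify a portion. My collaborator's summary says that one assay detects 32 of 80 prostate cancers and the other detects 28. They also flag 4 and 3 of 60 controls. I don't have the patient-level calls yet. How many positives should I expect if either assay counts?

Expect about 44 cancers and 6 controls.

Guessing just above 32 assumes that both assays find the same men. However, your reactions receive very few tumor molecules, fragmentation separates the regions, and conversion makes the strands separate templates. One target can easily be present while the other is missing, even after a rectal exam.

Begin with the count expected under independence, U = a + b − ab/N, where a and b are the positives among N patients. You get 32 + 28 − (32 × 28)/80 = 48.8. Because men who shed more tumor DNA tend to be positive in both assays, keep about 70% of the gain over the better one: 32 + 0.7 × 16.8 ≈ 44.

The same arithmetic gives 6 controls, so specificity should slip from about 93% to 90%.

That 0.7 rests on little evidence, and individual pairs range from largely redundant to independent. When the calls arrive, take the combined cancer count C, calculate your own factor as (C − 32)/16.8, and bootstrap patients for an interval.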